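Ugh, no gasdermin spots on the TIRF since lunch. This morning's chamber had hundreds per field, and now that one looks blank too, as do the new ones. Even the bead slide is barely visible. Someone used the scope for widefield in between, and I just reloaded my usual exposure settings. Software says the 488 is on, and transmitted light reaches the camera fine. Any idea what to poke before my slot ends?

My bet is that the light path is still set for widefield, since reloading exposures may not restore it. Dim beads point to the scope, so troubleshoot with that slide.

First check that the illuminator selector is on the laser/TIRF port and the TIRF cube is in. Then look for an ND filter, closed shutter or wrong emission filter, and confirm that all the light goes to the camera and any EM gain is restored.

If that doesn't fix it, view the beads in widefield fluorescence. If they're bright, detection is fine and the trouble is laser delivery. At low power, bring the TIRF angle toward epi, keeping your eyes away from the beam and eyepieces. If the beads brighten, reset the angle. If they stay dim, check the interlock and laser output, since the software can say on with the beam blocked. If widefield is dim too, check the objective, oil and focus.

After ten minutes without luck, call the previous user or the manager rather than realigning anything. Keep your chambers wet and dark meanwhile.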